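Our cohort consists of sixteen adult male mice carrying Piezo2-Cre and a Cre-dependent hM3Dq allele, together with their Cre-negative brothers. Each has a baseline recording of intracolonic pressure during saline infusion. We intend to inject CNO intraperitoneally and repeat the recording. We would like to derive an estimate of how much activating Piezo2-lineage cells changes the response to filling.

Lineage-wide hM3Dq becomes a hazard when females of this cross receive CNO, which causes dyspnea or death and makes restricted expression necessary. These animals are all males, which tolerate 1–3 mg/kg, so the standard design can proceed.

Each baseline amplitude reflects that mouse's own responsiveness plus measurement noise. Its second recording adds the effects of injection, repeated filling, any receptor-independent drug action and, in Cre-positive animals, hM3Dq activation.

Subtracting the baseline removes stable differences between mice. The Cre-negative brothers experience everything except receptor activation, so subtracting their mean change removes the other shared effects:

Activation effect = mean(after − before) in Cre-positive mice − mean(after − before) in Cre-negative mice.

Give both groups 2 mg/kg CNO intraperitoneally with routine monitoring, and record within one to two hours at the original infusion settings. Score the traces blind to genotype. Compare the changes with Welch's t-test, counting each mouse once, and report the confidence interval. A positive difference indicates that activating the Piezo2 lineage increases the colonic response in males.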